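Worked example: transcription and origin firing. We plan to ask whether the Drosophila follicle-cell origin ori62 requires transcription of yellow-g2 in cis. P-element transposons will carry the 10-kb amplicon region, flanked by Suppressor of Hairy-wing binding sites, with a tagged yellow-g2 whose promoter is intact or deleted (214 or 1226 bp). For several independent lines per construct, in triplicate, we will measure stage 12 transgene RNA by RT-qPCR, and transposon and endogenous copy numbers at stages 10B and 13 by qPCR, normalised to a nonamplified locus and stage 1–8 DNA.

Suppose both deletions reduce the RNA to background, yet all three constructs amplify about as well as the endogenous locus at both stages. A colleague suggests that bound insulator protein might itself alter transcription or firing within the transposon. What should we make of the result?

The insulator sites flank all three constructs, so any general effect is shared and the promoter remains the variable under test. They are there to buffer insertion-site effects, which the independent lines also address. Any influence on transcription is covered by measuring the RNA directly. To mislead us about firing, bound protein would have to replace transcription while reproducing endogenous amplification at both stages, and nothing here suggests that.

The stage 13 result matters most, because it captures the late round of firing that follows stage 12 transcription. That round persists with the RNA at background, so ori62 does not require yellow-g2 transcription in cis to fire in these transposons.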